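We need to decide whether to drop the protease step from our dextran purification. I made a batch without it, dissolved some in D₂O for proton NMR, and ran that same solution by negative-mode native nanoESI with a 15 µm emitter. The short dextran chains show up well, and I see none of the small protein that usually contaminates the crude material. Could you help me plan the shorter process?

Keep the protease until you have repeated that measurement in H₂O. Spraying from D₂O can conceal protein in negative mode, apparently through heavy sodium adduction, while neutral polysaccharides stay visible. A contaminated batch could therefore look clean.

Dissolve equal portions in each solvent, use identical emitters, and record both polarities in replicate without retuning. Protein that appears in H₂O was there all along. Emitters near 1 µm, ammonium acetate or in-source activation restore only some signal in D₂O. Evidence for mixtures is thin, so confirm removal with an independent protein assay before shortening the process.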